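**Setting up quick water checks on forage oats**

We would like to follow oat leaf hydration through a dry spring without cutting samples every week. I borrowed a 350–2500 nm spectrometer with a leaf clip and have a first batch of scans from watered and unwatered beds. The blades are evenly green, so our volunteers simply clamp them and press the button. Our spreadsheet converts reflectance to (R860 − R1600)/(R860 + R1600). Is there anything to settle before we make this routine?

Find out whether it matters which face meets the sensor. Matching color tells you little about the infrared. In wheat flag leaves, the lower face has higher reflectance at 860 nm and lower reflectance at 1600 nm, so your formula rates it as wetter. The much stronger water bands near 1400 and 1900 nm point to the upper face instead, which suggests that structure or composition drives the 1600 nm contrast. If oats behave similarly, a change of volunteer could pass for a change in hydration.

The evidence comes from a narrow range of durum material, so establish the directions in oats yourself:

1. Spend one session measuring each sampled blade from above and below, in both kinds of bed. Record the leaf and face with every file.
2. Draw the average difference curve, lower minus upper. If it sits above zero at 860 nm and below zero at 1600 nm, your index is inflated underneath.
3. Give each candidate index its own test, such as `index ~ face * watering + (1|bed/leaf)`. This is the deciding step, because the face effect can rival the drought effect. An interaction means that no single correction will serve all beds.
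4. Fit the PROSPECT leaf model to each spectrum and put its equivalent water thickness through the same test. In wheat, it appears to detect watering differences without a detectable face effect. Adopt it if that holds for you. Otherwise, keep your index and train everyone to use one face.
5. Pick the upper face if you hope to link your readings to canopy sensing. The lower may be more informative about grain yield in wheat, but don't assume that for forage.
6. Sacrifice a few leaves to confirm that your chosen measure tracks (fresh mass − dry mass)/area.

Repeat the paired session when you move to a new leaf position or growth stage.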